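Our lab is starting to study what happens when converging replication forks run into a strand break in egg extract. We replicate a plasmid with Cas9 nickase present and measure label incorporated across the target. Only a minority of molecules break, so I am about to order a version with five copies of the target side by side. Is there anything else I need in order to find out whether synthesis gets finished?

Keep your single target. Five adjacent copies raise collapse but can abolish detectable completion, probably because lingering Cas9 obstructs repair. Correct for the low breakage instead. Obtain the collapsed fraction from early linear and circular monomer signals as f = 2L/(L + C). Across about six replicates, test whether incorporation relative to a nuclease-dead control exceeds 1 − f/2, allowing for replication efficiency. If you need nearly complete collapse, order same-strand nicking-endonuclease sites flanked by tet operators. Nick the plasmid, purify away the enzyme, and keep Tet repressor present before and during replication to inhibit ligation.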